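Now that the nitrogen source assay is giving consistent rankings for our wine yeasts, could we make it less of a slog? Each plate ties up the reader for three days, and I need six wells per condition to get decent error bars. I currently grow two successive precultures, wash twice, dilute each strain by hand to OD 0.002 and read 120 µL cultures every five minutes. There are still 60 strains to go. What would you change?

I'd raise the inoculum first. Starting at OD 0.002 adds hours of unreadable growth, and sparse cells that settle grow into patchy microcolonies. Readings then depend on where the patches lie, which may be why you need six wells.

1. Start at OD 0.05. That saves between four and five doublings, or roughly 9 to 18 hours.
2. Use 200 µL to reduce cell mounding and the effect of evaporation, and try three wells per condition, ideally from independent precultures.
3. Grow precultures in a deep-well plate and wash them in a plate centrifuge. Keep both washes and include a no-nitrogen control, because carryover and stored nitrogen matter more with a larger inoculum.
4. Replace individual dilutions with one multichannel dilution, checking ODs in the reader and adjusting only the outliers. Normalise more tightly if you rank by lag or area under the curve.
5. Try a single 24-hour preculture in low-nitrogen medium.
6. Read every 15 minutes, and truncate your existing curves to find the earliest stopping time that preserves the rankings. Shake only if your reader keeps cells properly suspended, since simple agitation can clump them.

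Before switching, run four to six finished strains spanning your range, checking that replicates overlap and growth looks even from underneath, then keep two as references on every plate. If poor nitrogen sources become hard to separate, drop to OD 0.02 and add about four hours of nitrogen starvation. If you only need final yield, grow plates in parallel in a humidified incubator and just take endpoint reads after resuspending.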